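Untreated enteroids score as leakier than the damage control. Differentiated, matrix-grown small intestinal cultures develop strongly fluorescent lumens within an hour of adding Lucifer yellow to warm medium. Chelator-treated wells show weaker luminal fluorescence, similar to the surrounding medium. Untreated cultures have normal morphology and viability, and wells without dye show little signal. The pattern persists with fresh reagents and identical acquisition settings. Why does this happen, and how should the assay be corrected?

The likeliest explanation is that healthy enteroids actively transport Lucifer yellow into the lumen, probably through the apical efflux pump BCRP, which faces inward in matrix-grown cultures. Intact junctions retain the accumulated dye, while chelation lets it equilibrate with the medium. Passive leak alone cannot concentrate dye above bath levels.

Accumulation varies between cultures, so confirm it in yours. Compare untreated and chelated cultures at 37°C and 4°C, chilling before adding dye. Untreated lumens should stay much darker in the cold while chelated ones still fill. Suppression by about 1 µM Ko143 would implicate BCRP, while 1 mM probenecid or 25 to 50 µM MK-571 tests anion transport more broadly. A negative result would not exclude transport.

Correct the assay by measuring retention. Preload with 100 µM dye for about 30 minutes at 37°C, then follow background-subtracted lumen-to-bath ratios for 90 minutes in calcium-containing medium with dye present. Finish with EDTA in excess of the divalent cations for 30 minutes. Intact enteroids load, hold their signal, then fall toward 1. Pumping can mask a modest leak, so also follow luminal intensity after washout in parallel wells.

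For a simple exclusion assay, switch to 4 kDa FITC-dextran at about 1 mg/mL for 60 minutes, though it can miss small defects. Take confocal sections through the lumen with tracer still present. Intact ratios should be near zero, and controls treated with 2 mM EGTA in calcium-free buffer should approach 1.

You can also score Lucifer yellow exclusion under validated cold or inhibited conditions, bearing in mind that cold softens the matrix and can alter junctions. Alternatively, measure flux in both directions across Transwell monolayers alongside TEER. The existing warm measurements should not be scored as permeability.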